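When a little activity yields a complete response, removing a lot may change nothing visible. Fluid from cultured tumour cells can excite blood vessel cells just as strongly after one of its signals has been largely eliminated. The residue and other signals probably suffice, and the loss becomes apparent only in diluted fluid.

**Worked case**

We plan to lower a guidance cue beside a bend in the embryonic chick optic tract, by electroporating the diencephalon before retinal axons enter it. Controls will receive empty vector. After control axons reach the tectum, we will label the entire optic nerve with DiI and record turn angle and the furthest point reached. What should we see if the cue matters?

Both readings can be produced by a small share of the population, so they may hold steady as that share shrinks. Axons that negotiate the bend act like the residual signal, supplying a normal result on their own. We might see no change even if the cue matters greatly.

The Xenopus optic tract shows what to look for: guidance failure often arrests many axons at the turn and spares the rest. Whether chick axons behave this way needs checking. Instead of diluting anything, compare widths. Define an unbranched stretch in controls, ending before axons fan over the tectum. Within it, divide each tract's greatest width beyond the bend by its width at the bend, blind to treatment. A partial stall should reduce the ratio relative to controls, with axon endings concentrated at the bend.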